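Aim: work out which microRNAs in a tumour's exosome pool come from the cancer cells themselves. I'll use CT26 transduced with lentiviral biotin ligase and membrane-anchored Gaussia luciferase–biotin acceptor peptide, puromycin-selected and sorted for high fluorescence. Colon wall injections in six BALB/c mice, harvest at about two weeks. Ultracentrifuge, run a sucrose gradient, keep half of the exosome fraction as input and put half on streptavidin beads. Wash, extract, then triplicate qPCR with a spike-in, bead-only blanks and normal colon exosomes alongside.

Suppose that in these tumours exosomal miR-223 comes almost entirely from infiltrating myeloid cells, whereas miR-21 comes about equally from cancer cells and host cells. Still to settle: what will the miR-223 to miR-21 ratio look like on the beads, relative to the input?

If I follow a tagged exosome from its birth, it starts in a CT26 cell that has been transduced, selected, sorted and then grown for two weeks in the colon wall. Could that history change what the cell sheds? An abundant membrane protein might shift vesicle output or cargo somewhat. To reverse my prediction, though, the cell would have to start exporting a largely myeloid microRNA or almost stop exporting miR-21. A surface tag gives it no evident reason to do either, and the stated origins already describe these tumours. If some cells silence the tag, their exosomes simply escape capture, which mainly costs me yield.

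After harvest, my exosome spends hours being pelleted and floated through cold sucrose. It cannot transcribe or load new RNA, its membrane shields its cargo from nucleases, and its biotin is covalently attached. It should reach the beads carrying much the same message, and any earlier losses also affect the input.

Its neighbours concern me more. In the pellet it is pressed against myeloid exosomes, which could ride along with it or stick directly to the beads. Bead-only blanks would miss this, while normal colon exosomes give me some measure of direct sticking. Still, erasing the difference would require host vesicles to be recovered as efficiently as tagged ones, which is unlikely after a gradient, affinity capture and washing. As a rough illustration, host recovery at one-tenth of cancer vesicle recovery would still lower the ratio about fivefold.

I therefore expect the miR-223 to miR-21 ratio to be markedly lower on the beads than in the input. The beads retain the cancer-derived half of miR-21, multiplied by capture efficiency, while miR-223 falls towards background. The Ct gap, miR-223 minus miR-21, should widen, probably by a few cycles, with host carryover largely setting the limit.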